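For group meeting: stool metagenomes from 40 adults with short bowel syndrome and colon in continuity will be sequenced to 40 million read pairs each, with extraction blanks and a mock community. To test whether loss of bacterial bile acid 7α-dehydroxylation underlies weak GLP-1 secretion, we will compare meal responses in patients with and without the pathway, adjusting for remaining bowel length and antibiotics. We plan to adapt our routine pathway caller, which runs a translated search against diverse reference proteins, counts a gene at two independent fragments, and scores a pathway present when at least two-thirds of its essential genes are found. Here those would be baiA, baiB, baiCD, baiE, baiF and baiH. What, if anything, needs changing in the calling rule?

The comparison requires the call to separate patients by their capacity for 7α-dehydroxylation. Blanks address contamination, and the mock community checks recovery of its own members, but neither establishes specificity in short bowel stool.

Sensitivity can be estimated first. A carrier with a 4 Mb genome contributing 0.1% of 40 million pairs yields about ten fragments per kilobase, enough to find all six genes. At 0.01%, it yields about one, and detection becomes patchy. Tolerating missing genes therefore has a purpose, provided those found are diagnostic.

That condition is doubtful here. The baiA product is a short-chain dehydrogenase, baiB encodes a CoA ligase, baiF a CoA transferase, and baiCD and baiH related flavin oxidoreductases. All belong to families widespread in bacteria that cannot dehydroxylate bile acids. E. coli alone carries relatives of each. A translated search against diverse references could therefore collect two fragments for four or five genes without any true carrier. The most diagnostic gene, baiE, encodes the dehydratase that removes the hydroxyl group, yet the rule allows it to be absent.

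The resulting error is unlikely to be random. Short bowel communities are often depleted of the relevant anaerobes and enriched in lactobacilli and enterobacteria. Patients who have lost the pathway could thus supply abundant misleading hits and be scored positive, diluting or distorting the GLP-1 contrast. Adjusting for bowel length and antibiotics would not repair those labels, and a higher fragment threshold would still admit abundant homologues.

Requiring baiE addresses this, at a cost. At roughly 500 bases, it should yield about five fragments at 0.1% abundance but often none at 0.01%. Its absence alone therefore cannot distinguish a sparse carrier from a non-carrier, so the other hits must also be made trustworthy.

The rule should be changed to require baiE plus at least three of the other five genes, counting only fragments that match verified Bai proteins better than their non-Bai relatives in a competitive search. Samples with specific hits that fall short of this rule should be labelled indeterminate and kept out of the primary comparison, while those with none should be scored as pathway not detected.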